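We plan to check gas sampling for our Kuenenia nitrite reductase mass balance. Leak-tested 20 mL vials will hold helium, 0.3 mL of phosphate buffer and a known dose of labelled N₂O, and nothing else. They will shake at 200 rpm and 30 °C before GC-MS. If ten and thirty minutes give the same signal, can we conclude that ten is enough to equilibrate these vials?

Escaping gas would be the usual worry, but your leak testing deals with that.

What catches my eye is the use of agitation to move gas, since it can also change the process being measured. With Kuenenia extract, shaking has been observed to lower nitrite reduction, which is why those reactions are best left standing. The reason is unknown, but whatever it is, there must be enzyme activity present for any to be lost.

Your vials contain no enzyme, and the amount of N₂O is fixed by your dose. Shaking can only speed its distribution between liquid and gas. So yes, matching signals would support ten minutes. Shake these standards as planned, and calculate the dissolved share by Henry's law.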